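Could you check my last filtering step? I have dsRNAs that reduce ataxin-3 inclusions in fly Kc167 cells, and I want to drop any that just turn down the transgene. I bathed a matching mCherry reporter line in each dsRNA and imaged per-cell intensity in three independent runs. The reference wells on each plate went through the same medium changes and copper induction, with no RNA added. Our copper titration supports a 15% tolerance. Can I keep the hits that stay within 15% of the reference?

Yes, apply the 15% filter as you planned. Subtract background, divide each hit's per-cell intensity by the mean of the reference wells on its plate, and calculate a confidence interval across your three runs. Keep the hits whose intervals lie within the tolerance, and repeat those that straddle the boundary.

A filter like this can mislead when the reference wells contain a supposedly inert dsRNA, such as one against a bacterial gene. That molecule may silence a host gene through a short match and dim the reporter, so equally dim hits appear normal. Your reference wells received no RNA and were otherwise handled and induced alike. There is no control sequence to pull the baseline down, so a ratio near one does mean that expression is close to normal. You need neither a correction nor an extra comparison plate.

Go on to confirm each survivor in the ataxin-3 line with a second dsRNA that does not overlap the first. Then rank the confirmed genes, starting with those that change mCherry least.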